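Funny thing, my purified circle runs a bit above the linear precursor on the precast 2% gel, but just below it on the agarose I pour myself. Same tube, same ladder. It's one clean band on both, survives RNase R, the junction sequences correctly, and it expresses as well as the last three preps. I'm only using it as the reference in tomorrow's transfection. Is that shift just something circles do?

Yes, circles do that. Their mobility relative to linear RNA depends on the gel, buffer and running conditions, so the order can flip between systems. They often run above the precursor on precast 2% gels, particularly E-Gel EX, and slightly below it on ordinary agarose, where being more compact and having lost any introns both help.

With one clean band, RNase R resistance, the right junction and normal expression, your prep is fine to use tomorrow at the usual dose. Just note the gel type on each image, and compare future preps with this one, since a linear ladder won't size a circle reliably.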